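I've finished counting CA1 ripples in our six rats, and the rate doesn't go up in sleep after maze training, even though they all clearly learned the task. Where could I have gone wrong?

My first suspect is the detection threshold. If you set it from each session's own mean and standard deviation, more or larger ripples after training raise the threshold and hide the increase. Rerun with one threshold per rat and day, taken from pre-training NREM sleep. A band of 150 to 250 Hz and an envelope threshold of 3 to 5 SD are reasonable.

If that isn't it, check these in order:

- You may be mixing sleep states. Count ripples per minute of scored NREM, since REM and active waking dilute the rate.
- Your window may be too long. The increase is usually strongest in the first hour, so plot 10 to 15 minute bins from sleep onset against a baseline from a similar time of day.
- You may be pooling learning days with plateau days. Align each rat to the day its performance improved.
- The electrodes may have drifted. Compare ripple amplitude and sharp wave polarity before and after, and keep stable channels.

Plot each rat's change and report a confidence interval, since six animals can miss a modest effect. If it stays flat, you may have done nothing wrong. Learning can alter ripple duration, spindle coupling or replay without changing rate, and duration is the easiest to explore with the events you already have.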